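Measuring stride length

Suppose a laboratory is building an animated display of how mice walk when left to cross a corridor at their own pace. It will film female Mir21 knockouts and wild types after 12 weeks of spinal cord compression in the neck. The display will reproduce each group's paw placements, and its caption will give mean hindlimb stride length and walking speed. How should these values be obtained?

A hasty reader might reject the corridor films as misleading and order further tests, spending animal time on a question that nobody has asked.

Stride data do mislead when they are used to rank motor capacity. Female mice lacking Mir21 take shorter hindlimb strides than wild types after 12 weeks of cervical compression, although they are faster swimmers and stay longer on a rotating rod. A claim that either group is more capable therefore needs a performance test.

This display, however, depicts walking at the animal's own pace. Whatever produces the shorter stride, it is the stride the mouse really takes, and gait analysis measures it directly.

Calibrate the image against a ruler and select uninterrupted crossings. Measure the distance between successive placements of the same hind paw, and obtain speed by dividing distance traveled by elapsed time. Average within each mouse and then across mice, so that animals with many crossings do not dominate. Build the animation from those films and caption it with the measured strides and speeds.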